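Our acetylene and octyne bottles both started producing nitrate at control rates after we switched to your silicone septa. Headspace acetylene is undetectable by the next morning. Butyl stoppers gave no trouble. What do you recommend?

Go back to butyl stoppers. Silicone is very permeable to acetylene and also absorbs and passes octyne, so your inhibitors are almost certainly escaping. Once they're gone, the ammonia oxidizers make new enzyme and resume nitrifying.

For the next run:

- Use thick butyl stoppers with aluminum crimps on every bottle, including controls. Boil and rinse new ones, since they can leach compounds that inhibit nitrifiers.
- Remake any gas stocks stored under silicone, then use your original doses. Extra octyne won't cure the loss and may inhibit archaea at first.
- Measure acetylene after dosing and the next morning in a water-only bottle. If it falls under butyl too, check the crimps and bottle rims.
- Sample with a fine needle, around 23 to 25 gauge, and vary the puncture site.

If you switched to improve oxygen supply, use a larger headspace, or air the bottles periodically and redose. PTFE-faced silicone is a poor substitute because the barrier is broken at the first puncture.

The affected bottles can't give you an archaeal share, so repeat those comparisons with fresh material. The uninhibited controls should still be usable for total rates.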